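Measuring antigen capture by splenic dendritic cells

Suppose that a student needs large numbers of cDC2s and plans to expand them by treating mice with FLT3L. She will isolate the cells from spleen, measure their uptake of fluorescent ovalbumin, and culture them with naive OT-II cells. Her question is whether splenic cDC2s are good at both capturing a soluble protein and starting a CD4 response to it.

Most people would first sort MHCII-high CD172α+ dendritic cells and run both assays on that tube. This assumes that the same cells produce both results. In mouse FLT3L marrow cultures, about half of that gate can be CD115+ CX3CR1+ DC-lineage precursors, which capture more antigen than cDC2s yet prime naive T cells poorly. They already express high MHCII and Zbtb46, so neither marker excludes them. Whether spleen holds a similar mixture is unsettled, so the student should look before assigning functions.

1. Prepare splenocytes from an FLT3L-treated mouse given no other stimulus. At 4°C, block Fc receptors for 20 minutes and stain for 30, adding CD115, CX3CR1 and CD83 to the panel.
2. Gate live CD11c+ B220− MHCII-high CD24-low/negative CD172α+ cells. Plot CD115 against CX3CR1, setting boundaries for the added markers with fluorescence-minus-one controls.
3. If double-positive cells are scarce, confirm that the antibodies stain fresh marrow monocytes, and then keep the ordinary gate.
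4. If they are plentiful, pulse cells with 100 µg/mL ovalbumin for 30 minutes at 37°C. Wash, stain, and sort double-positive, double-negative and unsplit samples.
5. Titrate each sample against 25,000 labelled naive OT-II cells for three to five days. Measure both T cell division and survival of the sorted cells, since poor survival may contribute to weak priming.
6. In a separate aliquot, read fluorescent ovalbumin uptake within each fraction. Where maturity matters, divide the double-negative cells into mature CD83+ and immature CD83− groups. Apply CD83 last, as a CD83− gate alone would also collect any such precursors.

If the double-positive cells capture well but prime weakly, the first thing to try is sorting CD115− CX3CR1− cells as the cDC2 preparation. The student should then report both uptake and priming from that one fraction.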